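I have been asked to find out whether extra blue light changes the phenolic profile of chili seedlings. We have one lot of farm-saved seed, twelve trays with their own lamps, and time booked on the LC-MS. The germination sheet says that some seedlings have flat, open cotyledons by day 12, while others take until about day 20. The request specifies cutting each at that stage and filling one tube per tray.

I will need two tubes per tray. Seedlings that look ready a week apart could differ in phenolics more than my light treatments do, and blue light might affect only one set. A shared tube would hide that. I'll fix early and late windows now, extract those harvests separately, and model light, cohort and their interaction, with tray as a random effect. Then I'll compare lamps within each cohort. This caution rests on limited melon evidence, so my first run should check whether chili cohorts differ in composition or response.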